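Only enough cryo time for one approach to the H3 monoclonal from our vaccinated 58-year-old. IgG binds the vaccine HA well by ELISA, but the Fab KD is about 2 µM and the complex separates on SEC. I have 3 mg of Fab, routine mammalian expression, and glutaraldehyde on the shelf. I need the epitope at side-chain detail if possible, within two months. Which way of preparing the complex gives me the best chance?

I'd look for an older H3 that binds more tightly, then freeze it with excess Fab. At 58, your donor may have recalled an antibody that prefers childhood strains.

- Spend three weeks expressing five or six H3s from 1968 through the 1990s, and screen by BLI for slow dissociation.
- Confirm the winner by SEC and negative stain, then map its contacts onto the vaccine HA and test them by mutation.
- If none improves, or you need vaccine-specific contacts, mix vaccine HA at 1 mg/mL with Fab at 2 mg/mL for 30 minutes and freeze without SEC. That should give about 90% occupancy.

Skip glutaraldehyde, which can modify interface lysines and trap few complexes. HA often adopts preferred orientations, so prepare some grids with detergent and be ready to tilt 30°.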